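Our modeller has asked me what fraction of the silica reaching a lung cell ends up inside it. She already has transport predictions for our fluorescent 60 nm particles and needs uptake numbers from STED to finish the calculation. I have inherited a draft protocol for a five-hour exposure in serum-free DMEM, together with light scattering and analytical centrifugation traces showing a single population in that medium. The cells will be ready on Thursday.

First I must put 10% fetal bovine serum into the exposure medium. Those traces tell me nothing about particles touching cells, where silica without serum can pile into agglomerates micrometres wide. I would be stuck between saturating the photodiodes and turning the excitation down until single particles vanished. Watershed would have no valleys to follow, and her fraction would have no numerator.

I will make the dilution fresh at 9 × 10¹⁰ particles/mL. Rearranging N = C/(ρπd³/6) for mass concentration C, with density 1.8 g/cm³ and an electron microscopy diameter of 60 nm, gives about 18 µg/mL. Each well of the 12-well plate gets 1 mL for five hours at 37 °C under CO₂, then two washes and fixative.

My real dispersion test will be the first exposed coverslip. I want separate dots with no large patches on the membranes, and I will drop the dose if patches appear. This recipe has only narrow support, so I need to see it work on our cells.

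Next come whole-cell stacks at 30 nm pixels and 130 nm spacing, deconvolution, Otsu thresholds, and watershed. I will accept only objects fully enclosed by the filled membrane outline.

She needs particles, and a dot may contain several. For agglomerates of width w, I will work out chain, sheet, and sphere contents as w/d, 0.91(w/d)², and 0.74(w/d)³. Dividing each total per cell by the predicted arrivals per cell gives her a range, with further uncertainty from blur and bleaching.

I must also ask her to rerun the transport calculation for complete medium and our actual liquid depth, since perhaps only a quarter of the particles arrive under 5 mm of medium. Her fraction will apply with serum. If she specifically needs serum-free uptake, I may only be able to offer qualitative confocal pictures.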